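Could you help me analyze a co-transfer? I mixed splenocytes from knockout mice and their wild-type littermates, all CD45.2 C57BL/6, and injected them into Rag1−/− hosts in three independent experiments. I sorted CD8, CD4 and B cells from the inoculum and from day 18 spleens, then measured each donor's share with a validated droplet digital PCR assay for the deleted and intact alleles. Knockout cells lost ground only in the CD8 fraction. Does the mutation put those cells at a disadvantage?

The natural first move is to compare output with input, and here that is right. It misleads when CD45.1 competitors face CD45.2 cells in CD45.2 Rag1−/− hosts, where congenic background alone can put CD45.1 CD8 cells two- to tenfold ahead while sparing other lineages. Your donors are littermates sharing CD45.2, so that difference is absent.

For each mouse and lineage, calculate log2[(knockout/wild type at harvest)/(knockout/wild type at input)]. Estimate the mean and its confidence interval, accounting for experiment. A CD8 interval wholly below zero supports a competitive disadvantage from the mutation.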